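Pooled screens are meant to find the factors that make stem cells differentiate. I read that potent factors act within a day, after which their cells divide slowly, die more often and are outgrown. A harvest several days later is short of exactly the cells that responded best.

Manganese MRI traces connections from an injection in mouse cortex. Distant targets can brighten within hours and dim by morning, probably as removal overtakes supply. The mechanisms differ, but either way a faint late signal can conceal a substantial early event.

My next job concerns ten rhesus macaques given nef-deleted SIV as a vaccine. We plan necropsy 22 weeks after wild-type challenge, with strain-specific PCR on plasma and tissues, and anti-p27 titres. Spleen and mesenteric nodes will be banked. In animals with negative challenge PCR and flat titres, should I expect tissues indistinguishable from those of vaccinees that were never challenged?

Those 22 weeks are my late harvest. Infected cells could dwindle as the differentiating cells do, and viral RNA could fade like the manganese. I would then overcount sterilising protection, and flat titres wouldn't warn me.

The analogy can't tell me what remains. That is a known particular of SIV: some PCR-negative vaccinees have Nef-specific T cells or splenic Nef, probably from an infection they controlled. So I should expect that some may differ, though the evidence is too thin to say how many.

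I'll keep node cells viable, stimulate them with Nef peptides absent from the vaccine, at 5 µg/ml for about 14 hours, and stain for cytokines. I'll also stain spleen for wild-type Nef. Animals with only these traces get their own row, between the overtly infected and the wholly negative.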